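A control that moves in the same direction as your treatment hides the effect, and one that moves further reverses it. Take fluorescent tension sensors, whose glow lasts longer under pull. A version missing one anchor should mark zero force, yet in tissue it can read longer than the intact sensor, possibly because its shape changes. Subtract it, and tension comes out negative.

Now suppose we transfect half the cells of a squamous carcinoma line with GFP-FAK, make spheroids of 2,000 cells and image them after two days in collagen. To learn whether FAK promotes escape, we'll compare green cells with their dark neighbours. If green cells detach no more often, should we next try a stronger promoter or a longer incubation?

Again our zero is only assumed, and any response in it gets subtracted. The dark cells, like that shortened sensor, can outdo the test group. With FAK they supply most of the escapers, perhaps influenced by expressing cells, though the imaging is largely qualitative and some may have lost the transgene.

So try a new baseline first, because the internal one can make increased detachment look like suppression. Grow separate GFP-only spheroids of matching size and transfection efficiency. Subtract their detached fraction from that of the FAK spheroids, first for all cells, then green against green, and finally dark against dark.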